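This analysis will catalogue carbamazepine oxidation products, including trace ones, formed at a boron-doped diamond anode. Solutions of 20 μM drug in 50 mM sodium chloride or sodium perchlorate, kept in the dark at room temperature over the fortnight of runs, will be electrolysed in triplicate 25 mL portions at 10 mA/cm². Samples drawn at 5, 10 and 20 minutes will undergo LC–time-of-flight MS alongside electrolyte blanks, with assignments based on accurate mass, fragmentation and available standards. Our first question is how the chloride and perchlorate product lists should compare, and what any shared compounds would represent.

Perchlorate is essentially inert here, so carbamazepine should be oxidised by hydroxyl radicals and direct electron transfer. Likely products include the 10,11-epoxide, hydroxylated derivatives and ring-contracted acridine compounds. Chloride adds active chlorine, which should speed removal and give chlorinated derivatives, while also providing another route to the epoxide. Overlap is therefore expected, and it is tempting to attribute all of it to electrolysis.

However, both solutions also share the starting drug and its storage history. Carbamazepine is stable enough that substantial loss over a dark fortnight is unlikely, but a trace catalogue does not require substantial loss. Just 0.1% conversion, or the same level of impurity in the powder, gives 20 nM, roughly 4 to 5 μg/L. That is plausibly detectable, especially for a readily ionised compound such as acridine. The epoxide and acridine compounds can also form through ordinary oxidation without an electrode. Electrolyte blanks contain no drug and cannot reveal them, while accurate mass, fragmentation and standards establish identity without establishing origin. Nor does sampling from five minutes settle it, since a falling peak could be either an early intermediate or a contaminant being destroyed.

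Residual active chlorine could also keep reacting in the vials. Hours in an autosampler would far exceed the electrolysis time, so samples should be quenched immediately, for example with thiosulfate, bearing in mind that this can reduce N-chloro products.

The lists should share several oxygenated and acridine-type compounds, with additional chlorinated ones in chloride. The shared set will probably mix real electrolysis products with trace material already present, and the present design cannot reliably separate them. Each run needs a time-zero sample of its drug solution, ideally freshly prepared, and a zero-current control. Only peaks that rise clearly above those baselines should be catalogued as electrolysis products.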